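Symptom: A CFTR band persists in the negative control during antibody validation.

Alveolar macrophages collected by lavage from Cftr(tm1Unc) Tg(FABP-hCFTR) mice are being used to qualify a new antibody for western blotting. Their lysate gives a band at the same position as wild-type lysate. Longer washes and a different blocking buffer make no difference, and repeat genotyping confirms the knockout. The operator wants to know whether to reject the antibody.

Possible cause: The band may be real human CFTR. This strain's intestinal rescue transgene is also expressed in macrophages, making them unsuitable as a negative control or as evidence that macrophages function normally without CFTR.

Remedy: Repeat the blot using lavage cells from null mice that carry no rescue transgene. Test both preparations with RT-PCR assays covering human and mouse CFTR, and with an established antibody recognizing both. Ordering the same strain afresh is unlikely to help. Suspect nonspecific binding if the band remains in cells verified to lack both forms.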